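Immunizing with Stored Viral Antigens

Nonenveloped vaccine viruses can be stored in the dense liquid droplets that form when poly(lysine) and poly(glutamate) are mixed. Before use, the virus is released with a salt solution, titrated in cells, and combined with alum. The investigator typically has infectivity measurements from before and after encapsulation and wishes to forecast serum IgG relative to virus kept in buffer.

The working forecast should be a weaker IgG response, even for unheated material with complete recovery of titer. Infecting a cell and eliciting antibody make different demands on a particle. Virus that has lost all infectivity can still raise antibodies, and fully infectious virus can raise them poorly.

Released preparations still contain the polypeptides. Although some polycations are adjuvants, these residues should be presumed to interfere. They may occupy dominant epitopes or compete with antigen for alum, and the release solution may itself affect the adjuvant.

Before optimizing storage, immunize with four unheated preparations: virus in buffer, virus in release solution, the same with polypeptides added, and virus recovered from coacervate. Hold antigen and alum doses constant, and include a control of polypeptides alone. Measure IgG against native antigen over serial dilutions, then report the recovered-to-free ratio of geometric mean titers with a confidence interval.

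The evidence is limited and fixes neither the size nor the cause of the deficit. The forecast should not be assumed for other adjuvants, polymer-free preparations, or intact coacervate depots.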